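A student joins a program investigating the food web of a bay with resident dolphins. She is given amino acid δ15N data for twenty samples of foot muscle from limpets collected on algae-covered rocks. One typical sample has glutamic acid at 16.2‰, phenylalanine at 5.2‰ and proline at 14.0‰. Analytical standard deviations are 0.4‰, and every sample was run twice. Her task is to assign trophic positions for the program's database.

**Question 1. When does the standard glutamic acid–phenylalanine calculation mislead, and is this such a case?**

It misleads when the gap between the two amino acids grows by much less than the assumed 7.6‰ per feeding step. This happens in cetaceans, partly because phenylalanine seems to become enriched too, and a top predator can end up looking like a grazer. Proline sometimes serves better in their skin, but laboratories have had mixed success, so anyone using it must first check it against documented diets. These samples come from limpets. Invertebrates grazing on marine algae fit the standard assumptions well, so she should use the ordinary calculation.

**Question 2. What steps should she follow?**

First, she should compare duplicate runs and reject small or poorly separated peaks. Second, she should average the accepted values for each animal. Third, she should calculate trophic position as

TP = 1 + (Glu − Phe − 3.4)/7.6,

where 3.4‰ is the gap already present in algae. For the typical sample, the measured gap is 16.2 − 5.2 = 11.0‰, giving TP = 1 + 7.6/7.6 = 2.0. Fourth, she should attach an uncertainty. Measurement alone contributes √(0.4² + 0.4²)/7.6, or about 0.07 of a level, and uncertainty in the constants makes the full error larger. Finally, she should repeat this for all twenty animals and report the mean, the spread and the constants used.

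**Question 3. How can she tell whether such a low value is right?**

She can work out what the diet predicts. An animal's expected position is one plus the diet-weighted mean position of its food. Algae sit at 1, so a limpet eating them should sit near 2. The result agrees, and she can enter it without adjustment. The proline value is not needed for this task.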